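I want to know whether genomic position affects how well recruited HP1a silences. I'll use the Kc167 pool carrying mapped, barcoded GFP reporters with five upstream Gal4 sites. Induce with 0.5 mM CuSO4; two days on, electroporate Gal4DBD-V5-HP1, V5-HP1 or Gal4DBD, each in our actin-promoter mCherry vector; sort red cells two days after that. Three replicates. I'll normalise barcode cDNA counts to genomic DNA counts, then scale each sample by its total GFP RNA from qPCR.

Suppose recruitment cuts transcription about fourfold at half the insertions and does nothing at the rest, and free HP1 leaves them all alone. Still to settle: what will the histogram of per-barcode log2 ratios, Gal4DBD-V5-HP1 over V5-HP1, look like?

Start with the RNA already present when you electroporate. Two days of induction leaves a stock of barcoded transcripts, and tethering only reduces new synthesis. To hide much of the repression, that stock would need a half-life approaching a day or more. With a likely half-life of hours, plus dilution by growth, little should remain after 48 hours, although the time needed to make the fusion may soften the effect slightly. Keep copper present throughout. Sorting red cells then leaves behind most of the untransfected cells that would dilute the signal.

Next, sequencing turns transcript amounts into shares of a library. If the two classes start with similar expression, total reporter RNA falls to about 0.625 of control. Shares alone would put unaffected barcodes near +0.7 and repressed ones near −1.3. Dividing by genomic counts corrects for clone abundance but leaves that shift. Your qPCR scaling removes it, because it measures the same transcript population and restores the lost total. This assumes the usual DNase treatment and a stable reference or equal cell input.

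Could the fusion simply accumulate more than free HP1? The extra dose would have to cause fourfold repression without tethering, while the control dose does nothing at all. With the same vector and sorting gate, that is unlikely, and you have specified that recruitment causes the effect. A V5 blot would show any large imbalance.

You should see two peaks of roughly equal area, one near 0 for the unaffected insertions and one near −2 for the responsive ones. Low-count barcodes will broaden them, especially the repressed peak, and residual RNA may move that peak slightly towards zero. The overall mean will be near −1, but few insertions should actually sit there.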